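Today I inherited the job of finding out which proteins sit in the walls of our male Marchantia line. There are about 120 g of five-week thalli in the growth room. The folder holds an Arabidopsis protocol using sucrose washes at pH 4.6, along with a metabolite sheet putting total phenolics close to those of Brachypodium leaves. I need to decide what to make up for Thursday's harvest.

I cannot take comfort from that sheet. Marchantia extracts can turn almost black anyway, probably through wall-retained phenolics and oxidizing enzymes. Dithiothreitol by itself fails here, and the pigment survives gel filtration, so protection must precede blending.

I will therefore put 10 mM tris(2-carboxyethyl)phosphine (TCEP), which keeps reducing at low pH, into Thursday's buffer with 20 mM dithiothreitol and 1% polyvinylpolypyrrolidone. Its hydrochloride is acidic, so I must restore pH 4.6 before adding tissue.

The evidence is mainly visual. I will try one portion first, looking for a tan extract and crisp gel bands.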